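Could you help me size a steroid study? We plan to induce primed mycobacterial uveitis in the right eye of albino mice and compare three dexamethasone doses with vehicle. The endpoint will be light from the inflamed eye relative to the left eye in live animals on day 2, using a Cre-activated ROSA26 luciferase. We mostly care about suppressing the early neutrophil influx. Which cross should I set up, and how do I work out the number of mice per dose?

Most people would start with S100A8-Cre, since the early infiltrate is mainly neutrophils. In this model, however, that line gives no dependable acute difference between the eyes of a live mouse. Your vehicle group would have no consistent signal for dexamethasone to reduce.

Breed LysM-Cre, which gives modest contrast peaking near day 2. Keep left eyes uninjected, and add primed shams given 1 µl of intravitreal PBS, since eyes can differ without uveitis. At baseline and on day 2, collect three or four exposures of three minutes each, beginning ten minutes after luciferin. Score each mouse as follows:

Score = (right eye flux ÷ head fur flux) − (left eye flux ÷ head fur flux)

Background will be high and variable, so estimate the spread on your own imager. A lower score means less myeloid signal and cannot be converted into neutrophils lost. Add Ly6G flow cytometry for the neutrophil share.

Run a small LysM-Cre group of vehicle and sham mice, then power the study for the smallest useful reduction of the gap between them.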